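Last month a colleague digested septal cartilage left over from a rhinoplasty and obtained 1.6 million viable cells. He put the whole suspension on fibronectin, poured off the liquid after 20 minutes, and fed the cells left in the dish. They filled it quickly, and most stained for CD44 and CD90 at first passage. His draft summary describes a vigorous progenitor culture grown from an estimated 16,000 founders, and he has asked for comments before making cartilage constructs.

The founder estimate is probably about fifty times too low. It treats a 1% progenitor frequency as the attachment rate, yet fibronectin can hold about half of a fresh septal digest. Even articular rates fall well short, and CD49e staining is no guide. His likely starting number was 0.55 × 1.6 million, or 880,000, which would explain the rapidly filled dish.

The staining does not rescue the claim. The discarded cells, or an unsorted sample, would probably have acquired the same markers and grown about as well. He should call this an adherent fraction and promise no better matrix than unsorted cells make, since none has been demonstrated.

Next time he should hold back unsorted cells, count and culture everything poured off, and confirm attachment under the microscope. He should stain before and after expansion, then compare all three populations at one passage for matrix in alginate, type I and II collagen, and bone, fat and cartilage formation. Existing results disagree about collagen expression and about how many lineages unattached cells can form.

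These expectations rest on limited evidence, and other groups' experience is mixed, so he should test them on several donors.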